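After about three weeks, I read, the edited fraction can fall in cultures that constantly make a DNA base editor, although edits are permanent. Possibly the editor is toxic and cells with little activity pull ahead. Slow yeast carrying an essential gene in two pieces can similarly regain the whole protein overnight without selection, probably as recombinants spread. Either way, continued division lets the less burdened cells speak for the culture.

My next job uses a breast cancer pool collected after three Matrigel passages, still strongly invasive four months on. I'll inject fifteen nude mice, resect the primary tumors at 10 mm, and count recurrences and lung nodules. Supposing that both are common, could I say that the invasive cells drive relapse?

My pool also divides for weeks before I score it. Any parental-like cells stand where the weak editors and repaired yeast stood, and if they prevail, I'll blame relapse on the wrong cells. The yeast can be kept under selection, but I can't keep selecting with Matrigel inside a mouse. I have to measure what grows.

Lasting invasiveness doesn't establish purity, and parental-like leftovers can account for almost all tumors and metastases. I'll first look for a DNA-content difference, backed by a copy-number marker. Then I'll compare the selected cells' fraction in the injected batch with their fraction among human nuclei in each primary, recurrence and accessible nodule, all collected unfixed. Without those numbers, I can report only that the mixed line relapses, with the responsible cells unknown.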